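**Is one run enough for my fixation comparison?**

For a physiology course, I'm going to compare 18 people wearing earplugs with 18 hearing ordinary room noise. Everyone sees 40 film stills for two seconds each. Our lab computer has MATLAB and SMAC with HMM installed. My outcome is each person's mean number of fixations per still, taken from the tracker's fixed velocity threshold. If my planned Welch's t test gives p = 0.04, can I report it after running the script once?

Calling that result seed-dependent just because it involves brief gaze recordings and a borderline p value would be a mistake. One run is enough.

The seed problem arises when SMAC with HMM fits three-state hidden Markov models to two-second film-still recordings, followed by within-condition scaling, one principal component and leave-one-out discriminant classification. Different seeds give different fits, moving accuracy by a few percentage points and changing whether weak classification is significant. People doing that need to refit under ten preset seeds and report them all.

Your outcome comes from a fixed velocity threshold, and the toolbox plays no part in it. The same recordings always give the same fixations, the same participant means and the same t statistic. Ten seeds would just print the same answer ten times.

Calculate one mean per person, so that you have 18 values in each group, and run the Welch's test you planned. Report the group means, their difference, its confidence interval and the p value from that single run.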